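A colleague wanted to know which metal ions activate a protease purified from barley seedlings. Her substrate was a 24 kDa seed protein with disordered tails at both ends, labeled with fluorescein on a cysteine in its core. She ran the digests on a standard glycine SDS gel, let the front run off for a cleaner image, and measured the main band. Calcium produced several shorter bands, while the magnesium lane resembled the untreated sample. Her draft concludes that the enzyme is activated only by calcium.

A steady fluorescent band arises whenever the dye stays on something of about the original size. That may be uncut protein, or protein that has lost a couple of kilodaltons from one end. Cofactors can alter how far into a substrate a protease cuts, so magnesium might support trimming alone. The released piece would carry no dye here and would probably have left with the front. The calcium lane only demonstrates that deep cuts are detectable.

Nothing yet shows that this enzyme trims tails, but the magnesium result is inconclusive. I would repeat the work as follows.

1. Move the dye, which is the essential change. Replace the core cysteine and make two substrates, each with one labeled cysteine at one extreme end. Compare them to find the preferred tail, then use that version. Even a short clip will now remove fluorescence from the main band.
2. Clear out free dye thoroughly so that the bottom of the gel is readable.
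3. Sample each digest from time zero through about two hours in her usual buffer. Include reactions without added metal and without enzyme, plus a catalytically inactive preparation if available to check for contaminating proteases.
4. Switch to Tris-Tricine gels and stop before the front escapes. Image the whole lane before staining.
5. Call an ion activating when any product, including the smallest, grows above the controls. Confirm that the main band loses signal as products appear.
6. Express full-length fluorescence as a fraction of time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau. Rank the ions by k(1 − P), the initial rate. Describe product sizes and any protease self-cleavage separately.

If neither end label is released with magnesium, she can report that it gives no detectable activation on this substrate under these conditions.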